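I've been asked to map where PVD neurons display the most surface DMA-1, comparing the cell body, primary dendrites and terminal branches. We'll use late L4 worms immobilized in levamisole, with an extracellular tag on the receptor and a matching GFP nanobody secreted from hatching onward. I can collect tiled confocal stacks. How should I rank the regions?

A map like this assumes that the label stays where it was applied. If it travels and remains visible, every destination gets added to the map. Brain tracing has that trouble: tracer placed in the mouse cerebellar nuclei can reach neighbouring neurons, probably along a fibre bundle, and their connections are then credited to the cerebellum.

My label is applied at the plasma membrane, but can enter with DMA-1 and move in vesicles. I can't count on acid or proteases to extinguish it. Wherever endosomes gather, I would overestimate surface receptor, perhaps ranking a disposal site first.

The green is a record of having been exposed, and probably comes largely from within. That fits the dimming that follows loss of the endocytic adaptor AP-2. So I must establish which pool lights each region before ranking anything. I'll sum punctate and diffuse green separately, and compare puncta with AP-2 and the late endosome marker RAB-7, since some could be surface clusters. I'll also bleach both pools of directly tagged receptor. Surface receptor should recover by lateral diffusion, while isolated vesicles should recover poorly. Only signal that these checks place on the membrane will enter my ranking.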